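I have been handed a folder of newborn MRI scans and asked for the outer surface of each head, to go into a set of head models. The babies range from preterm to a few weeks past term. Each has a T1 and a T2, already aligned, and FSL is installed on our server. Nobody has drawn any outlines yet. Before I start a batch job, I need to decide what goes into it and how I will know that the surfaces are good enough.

These scans are acquired to show the brain, so the scalp is incidental. It is sometimes cropped, and tends to be clearer on T1 than on T2. My instinct is to give Betsurf both images, but in newborns that can nearly double the mean scalp error and more than double the 95th percentile. Perhaps the weaker T2 edge drags the fit away.

So I will drop cropped or distorted heads and threshold the T1. I want the cutoff maximising w0 × w1 × (m0 − m1)², with w the voxel fraction and m the mean intensity on either side. Then I will fill the mask in all three planes and keep its one-voxel boundary. T1-only Betsurf will be my comparator. I expect a similar average from it, with larger worst misses.

The evidence for this is limited, so I need tracings of about three babies at each of four ages. I will measure nearest-boundary distances both ways and list each baby's mean, 95th percentile and maximum. If the means are close, smaller tails win. T2 stays out unless it demonstrably helps.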